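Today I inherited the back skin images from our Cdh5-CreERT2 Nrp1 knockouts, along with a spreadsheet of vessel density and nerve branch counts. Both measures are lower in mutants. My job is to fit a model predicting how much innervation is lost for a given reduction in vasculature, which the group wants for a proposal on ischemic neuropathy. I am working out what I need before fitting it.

My slope would assume that vessels caused the nerve change. But this driver also hits perineurial cells, which express VE-cadherin, and receptor loss there can alter branching. I could be fitting two parallel effects. Nrp1's role there needs testing, so I'll sort on a reporter and check expression and deletion in Krt19-positive, Pecam1-negative cells. If they lose it, I need counts from an endothelial driver proven to spare perineurium. Krt19-CreERT could test the sheath, though its patchy deletion can't exclude a role. Until then, I'll attribute the phenotype only to Cdh5-expressing cells.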